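A pharmacologist naturally assumes that the solvent carrying an antibacterial drug does nothing. Yet DMSO mixed with polyethylene glycol can reduce bacterial growth and inflammation in infected mice. Solvent-only animals then have less disease, and the drug's advantage shrinks. Any control that does part of the treatment's work can conceal it.

**Exercise**

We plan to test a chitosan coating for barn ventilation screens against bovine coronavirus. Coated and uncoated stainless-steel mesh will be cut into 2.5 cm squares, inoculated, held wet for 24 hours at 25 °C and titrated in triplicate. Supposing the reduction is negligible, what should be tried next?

**Solution**

The sole baseline is a material of untested activity, and a baseline that lowers the count leaves less for a treatment to lower. The mesh corresponds to the solvent and the coating to the drug, so a useful formulation might be rejected.

With the related coronavirus OC43, stainless-steel filter alone can remove about 4.5 log more than plastic over a wet day, so matching it is no proof of an inactive coating. For this virus and mesh, that is a suspicion to test. Add three sterile plastic dishes, treated identically for the same time. Mesh titres far below plastic would implicate the metal. A solvent can be swapped, but the mesh belongs to the product, so change the exposure instead. Dry 75 µL on each surface in a safety cabinet for about three hours, and credit the coating only if bare mesh then resembles plastic.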